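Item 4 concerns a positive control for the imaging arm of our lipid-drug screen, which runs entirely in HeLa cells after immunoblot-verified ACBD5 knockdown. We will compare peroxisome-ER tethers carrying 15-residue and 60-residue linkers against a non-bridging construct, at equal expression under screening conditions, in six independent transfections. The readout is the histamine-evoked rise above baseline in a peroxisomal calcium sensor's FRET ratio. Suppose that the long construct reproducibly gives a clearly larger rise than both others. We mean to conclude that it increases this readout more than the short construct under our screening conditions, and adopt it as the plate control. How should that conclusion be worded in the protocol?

The microscope gives you a change in a fluorescence ratio after histamine. Several steps separate that number from calcium passing between the ER and peroxisomes, so it helps to ask how many of them your conclusion needs. You are claiming only that one construct raises the readout more than another, and a plate control is there to raise that readout dependably.

Start with whether the comparison is fair. A more abundant tether might look more effective, but expression is equal. Simply making an extra membrane protein might alter the response, but the non-bridging construct covers that. One lucky transfection could mislead you, but a clear difference reproduced across six independent ones makes chance an unlikely explanation.

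Next, think about what could change the ratio without changing transfer at the contacts. The short tether might raise resting calcium and leave the sensor less room to respond, or the long one might alter calcium release throughout the cell. These possibilities would matter if you claimed that a wider gap transfers calcium better. Under either, however, the long construct still gives the larger rise above baseline, and still shows that a plate can detect an increase.

Finally, ACBD5 knockdown weakens the natural tethering, so the constructs might rank differently in untreated cells. Your entire screen uses that same verified knockdown in HeLa cells, which means you will have tested the control exactly where it will work.

Given that result, you can confidently adopt the long construct and write: "In ACBD5-knockdown HeLa cells under screening conditions, at equal expression, the 60-residue tether produced a larger histamine-evoked rise above baseline in the peroxisomal sensor's FRET ratio than the 15-residue tether or the non-bridging construct across six independent transfections. It is therefore the positive plate control."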